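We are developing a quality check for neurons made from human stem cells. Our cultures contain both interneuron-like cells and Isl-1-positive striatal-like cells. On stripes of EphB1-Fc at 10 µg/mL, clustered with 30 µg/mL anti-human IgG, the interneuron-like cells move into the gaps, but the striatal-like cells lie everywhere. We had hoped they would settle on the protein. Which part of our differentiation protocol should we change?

Leave the differentiation alone until you have tried a heavier coating. Yours is a repulsion dose, and trapping neurons can take several times more EphB1-Fc. You could therefore reject responsive striatal cells even though their neighbors seem to prove that the assay works.

Split one batch between your present stripes and stripes made with 50 µg/mL EphB1-Fc plus 80 µg/mL fluorescent antibody. Pair each with Fc alone at the same molarity and antibody level. After two days, count Isl-1-positive and Isl-1-negative neurons separately, convert the counts to densities using stripe area, and work out D_on/(D_on + D_off). A useful quality check puts striatal-like cells above 0.5 and interneuron-like cells below it, with controls at about 0.5.

If the Isl-1-positive cells stay uniform, stain for Src phospho-tyrosine 418. Different levels on and off the stripes would argue for trying more protein. If they collect on the stripes, confirm by live imaging that they actually halt.

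This recipe is meant for mouse neurons and is not a known optimum, so titrate it for your human line and each protein lot.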